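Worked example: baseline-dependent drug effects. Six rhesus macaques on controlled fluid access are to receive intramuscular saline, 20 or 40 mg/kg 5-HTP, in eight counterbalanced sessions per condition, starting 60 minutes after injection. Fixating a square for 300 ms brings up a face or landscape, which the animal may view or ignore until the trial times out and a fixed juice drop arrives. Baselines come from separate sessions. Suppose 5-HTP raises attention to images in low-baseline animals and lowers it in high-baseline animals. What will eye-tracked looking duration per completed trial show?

Looking time was developed as a measure of interest in subjects, notably human infants, who look voluntarily and gain nothing by looking or turning away. It relies on gaze being free of payment, on the subject being alert and trackable, and on there being room for looking to rise or fall. The question is whether fluid-controlled macaques given a serotonin precursor retain those properties.

The first concern is that thirsty animals work for juice, so a change in thirst or motivation could masquerade as a change in attention. Here, however, only the initial 300 ms fixation is required. Viewing the image neither increases the reward nor changes its timing. Reduced motivation should mainly lower the number of trials started, which a measure per completed trial largely sets aside. Macaques also inspect images, especially faces, spontaneously, so the central assumption holds.

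A second concern is that 5-HTP could cause drowsiness or eyelid lowering, with lost tracking scored as looking away. Each completed trial, though, begins with a successful fixation, showing that the animal was awake and trackable moments earlier. Sedation would have to be substantial within those trials to conceal the increase in low-baseline animals. Some loss is possible at 40 mg/kg, and it would be apparent in the proportion of valid gaze samples.

Finally, regression to the mean can manufacture baseline dependence when the same noisy value serves as both baseline and comparator. Separate baseline sessions remove that shared error, and the counterbalanced saline sessions supply an independent comparison.

Looking duration per completed trial should therefore follow the supposed effect, rising relative to saline in low-baseline animals and falling in high-baseline animals, probably more at 40 mg/kg. Drug-minus-saline change plotted against baseline will have a negative slope, and the animals will converge. The group mean may barely move because the opposing changes cancel.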